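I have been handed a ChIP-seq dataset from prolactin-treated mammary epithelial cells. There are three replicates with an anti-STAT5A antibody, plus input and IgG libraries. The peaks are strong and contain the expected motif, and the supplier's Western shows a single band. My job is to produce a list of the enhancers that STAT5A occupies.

These reads tell me which DNA came down, but not which protein carried it. STAT5B is very similar and recognizes essentially the same motif. If the antibody captures it in chromatin, its sites will reproduce nicely and exceed IgG. A Western on denatured protein cannot exclude that.

I'll compare the antibody's target region between the paralogs, then blot input, IgG and ChIP material with selective antibodies for each. I need that STAT5B blot even if the input looks negative, since the beads concentrate what they catch.

The two proteins form heterodimers, so finding STAT5B would still be ambiguous. The deciding experiment is identical ChIP in prolactin-treated STAT5A-knockout cells. If STAT5B remains in the input while its recovery and the peaks fall to background, those peaks depend on STAT5A. If both persist, I'll label the sites "STAT5, paralog unresolved" and request an antibody validated by knockout IP.

I'll also compare STAT5B levels between inputs, because a compensatory rise would exaggerate the normal cross-capture. Until then, my enhancer list is provisional.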